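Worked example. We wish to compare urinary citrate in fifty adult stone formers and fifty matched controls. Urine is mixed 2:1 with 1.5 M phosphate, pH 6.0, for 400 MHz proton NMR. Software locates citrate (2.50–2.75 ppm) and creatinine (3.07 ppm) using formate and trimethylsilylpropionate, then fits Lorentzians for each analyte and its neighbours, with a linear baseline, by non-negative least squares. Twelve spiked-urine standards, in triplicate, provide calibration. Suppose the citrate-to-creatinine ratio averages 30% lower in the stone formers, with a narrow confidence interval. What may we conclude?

We may conclude that these stone formers excrete about 30% less citrate relative to creatinine than their matched controls. This agrees with citrate's protective role: it binds urinary calcium and inhibits the growth and aggregation of calcium crystals.

Urine spectra are crowded, so we should ask whether the fit could have produced the difference by assigning a neighbour's signal to either analyte. The obvious candidate is creatine, whose methyl singlet lies near 3.04 ppm. Its separation from creatinine is roughly 0.03 ppm, or 12 Hz at 400 MHz, compared with typical linewidths of 1 to 2 Hz. The peaks are therefore resolved, and the software fits neighbouring signals separately.

Now consider the size of error required. To lower the ratio by 30% through its denominator, creatinine would have to be overestimated by about 43% in stone formers relative to controls, since 1/0.70 is 1.43. Creatine in adult urine is usually a small fraction of creatinine, and only part of that could be misassigned. Citrate, for its part, gives a distinctive four-line pattern that constrains the fit, so a nearby singlet such as dimethylamine cannot readily stand in for it.

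Both groups also pass through the same buffer, fitting procedure and urine-based calibration. A shared proportional error cancels when we compare them, while small errors that vary between samples add scatter already reflected in the confidence interval. Peak overlap is thus not a credible explanation for a difference this large.

Dividing by creatinine corrects for how dilute each specimen is, and the narrow interval tells us that the average difference is well estimated. As in any case-control comparison, the finding is an association between groups, and individual values may overlap. Stone formation in this population is associated with a substantially lower urinary citrate-to-creatinine ratio.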